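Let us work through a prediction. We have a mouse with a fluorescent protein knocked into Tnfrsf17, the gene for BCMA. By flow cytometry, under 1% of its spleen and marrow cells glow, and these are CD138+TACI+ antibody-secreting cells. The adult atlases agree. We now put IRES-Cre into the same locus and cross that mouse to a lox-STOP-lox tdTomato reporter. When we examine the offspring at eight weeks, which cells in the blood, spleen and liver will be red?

Look up the gene in early embryos before you answer. Read oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae and blastocysts separately, then carry on through implantation and the days just after it.

You will find Tnfrsf17 transcripts at the 4-cell and early 8-cell stages, gone again by the blastocyst. Those few cells build the entire mouse, and once Cre removes their STOP cassette, all their descendants stay red. So the answer is essentially everything, including T cells, neutrophils and hepatocytes. If you said plasma cells only, you were low by roughly a hundredfold or more.

Why did our first mouse mislead you? A direct reporter shows recent expression, so nothing of an embryonic pulse remains in the adult.

Now, this ubiquitous labeling is known from one line with one sensitive reporter, and its timing is inferred from separate transcriptomes. Check your first litter, therefore, comparing blood and liver with those of Cre-negative reporter littermates. And if you simply want to see plasma cells, keep using the direct reporter.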